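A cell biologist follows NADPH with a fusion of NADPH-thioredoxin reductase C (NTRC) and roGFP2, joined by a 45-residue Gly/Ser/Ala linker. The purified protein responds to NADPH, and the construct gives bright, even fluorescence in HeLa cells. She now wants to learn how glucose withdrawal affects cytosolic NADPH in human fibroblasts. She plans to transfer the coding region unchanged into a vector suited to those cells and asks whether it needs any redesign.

She can use the construct as it is. Linker length becomes a concern when this sensor must enter mitochondria or chloroplasts. There, a 45-residue linker can prevent accumulation, and shortening it to 30 residues is the first remedy. Her measurement is in the cytosol, so the protein has no import step to pass. Both lengths express there and give essentially the same NADPH response in vitro, so shortening offers no expected gain. She should transfer the coding region, confirm expression in the fibroblasts, and measure with her usual inactive control and calibration.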